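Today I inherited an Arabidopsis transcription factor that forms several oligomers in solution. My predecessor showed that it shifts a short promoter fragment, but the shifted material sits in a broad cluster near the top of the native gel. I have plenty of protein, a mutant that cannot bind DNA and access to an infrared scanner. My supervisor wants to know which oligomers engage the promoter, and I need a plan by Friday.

The usual approach is to size crosslinked protein on an SDS gel, detect binding on a native gel and match the patterns. That matching is guesswork, because protein ladders can form without DNA and native mobility does not give mass.

I might get both answers from one lane. Glutaraldehyde's weak reaction with duplex DNA suggests that SDS would strip the probe away, yet lightly fixed p53 carries a short duplex along with its oligomers. The evidence covers only human and mouse p53, so my first gel must compare fixed complex, unfixed complex and probe alone. I want to see dye at protein bands only after fixation.

Here is my plan.

1. I'll order specific and nonspecific duplexes of about 20 bp with different infrared dyes, so they can compete in one reaction.
2. I'll try fresh glutaraldehyde from 0.01% to 0.5% and keep a low dose that captures the native oligomer, since too much distorts migration. The p53 dose is 0.025%.
3. I'll mix up to 2.5 µg protein and up to 250 ng DNA in 50 µl, allow 15 minutes at 25°C, and fix for 20 minutes. Protein alone and the mutant get their own tubes.
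4. I'll add SDS sample buffer and skip heating, because I haven't tested whether retention survives it.
5. I'll run a 4–12% MOPS SDS gel at 150 V and 4°C for about 3.5 hours, until the 50 kDa marker is three-quarters down.
6. I'll scan both dyes before staining for protein, then overlay the images.

Each duplex adds only about 12 kDa, so the ladder should remain recognisable. Bands with dye carry DNA, and the mutant's bands should have none. Specificity must come from the competition. I won't calculate affinities, because the retained fraction is unknown, and I'll check my assignments against native gels before proposing any stoichiometry.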